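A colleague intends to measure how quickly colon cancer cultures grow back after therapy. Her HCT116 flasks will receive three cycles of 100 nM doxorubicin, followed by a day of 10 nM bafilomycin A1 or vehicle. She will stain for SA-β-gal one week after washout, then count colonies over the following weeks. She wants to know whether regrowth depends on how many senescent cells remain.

Most of us would start by plotting colonies against blue cells, but that would make the pulsed flasks seem to regrow from a senescence-free culture. This treatment almost erases staining a week later, while enlarged, polyploid, p21-rich cells stay and regrowth follows after a delay. She should compare both arms at washout and day seven for staining, cell counts, size, DNA content and EdU uptake. If large, EdU-negative cells persist and lose staining only in the pulsed arm, she should stop requiring SA-β-gal and plot regrowth against their number.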